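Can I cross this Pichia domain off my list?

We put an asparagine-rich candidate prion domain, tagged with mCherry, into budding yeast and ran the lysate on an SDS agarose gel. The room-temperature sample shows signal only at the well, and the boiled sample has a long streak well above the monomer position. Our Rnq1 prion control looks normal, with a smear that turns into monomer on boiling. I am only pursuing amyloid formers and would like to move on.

Keep it, because that streak is evidence of heat-resistant amyloid. Read the two lanes together and count a polymer smear in whichever one it occurs. Insisting that candidates dissolve like Rnq1 would discard the most stable ones.

Your control collapsed, so the heating was adequate. Boiling probably broke assemblies stuck in the well into polymers small enough to migrate, although that explanation is unproven and precedent is sparse. Next, see whether the assemblies in cells stain with thioflavin T, and retain both treatments for your remaining candidates.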